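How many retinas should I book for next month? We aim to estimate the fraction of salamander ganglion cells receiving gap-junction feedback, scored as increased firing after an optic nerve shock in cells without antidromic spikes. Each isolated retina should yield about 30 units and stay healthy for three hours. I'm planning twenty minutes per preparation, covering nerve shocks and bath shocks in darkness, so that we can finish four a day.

Before choosing a number, ask whether the thing being counted has only one possible source. Driving a whole bundle of fibres may shift cells' readiness to fire, quite apart from anything passed through a circuit. Replication shrinks random error but carries that ambiguity into every preparation.

Your score would label all such cells as coupled. A missing antidromic spike doesn't rule out the shift, and bath shocks wouldn't produce it if it depends on the nerve. You could spend the month narrowing the confidence interval around a fraction that is far too high.

In this preparation, the short burst of firing withstands gap-junction blockade, although the suppression that follows is mostly lost. The burst may owe something to altered intrinsic excitability, and your schedule needs room to test each phase.

Book fewer retinas per day and use more of their three hours. Select units above 1 Hz, deliver 100–200 shocks at intervals of 1–1.5 seconds, wash in 100 µM meclofenamic acid, and repeat on the same units. Each run takes five minutes at most, so budget mainly for solution exchange. Take disappearing suppression as your sign of drug action, and leave surviving excitation out of the coupled tally. Then set the final number of retinas from how much the drug-sensitive fraction varies among your first few.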